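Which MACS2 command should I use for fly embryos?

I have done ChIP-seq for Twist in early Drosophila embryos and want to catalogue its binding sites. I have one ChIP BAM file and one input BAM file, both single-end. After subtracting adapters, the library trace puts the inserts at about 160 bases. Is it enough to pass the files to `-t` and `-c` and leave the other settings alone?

Run it twice, because adding input sometimes creates weak peaks in bulk:

`macs2 callpeak -t chip.bam -c input.bam -g dm --nomodel --extsize 160 -q 0.05 -n with_input`

Then drop `-c input.bam` and change the output name. Keep the length fixed, as a poor automatic estimate can itself multiply the calls.

The first run gets its local background from the input, while the second gets it from the ChIP. An input with gaps or uneven coverage can set the bar too low.

Apply the fly blacklist and split the peaks into shared and unique sets with `bedtools intersect`. Be wary if input gives several times as many. For each set, plot ChIP coverage around the summits and compare Twist motif frequency against matched random intervals.

If the extra calls are mostly featureless and lack motif enrichment, go with the second run, removing sites that also spike in the input. If they look real, or input mostly eliminates artifacts, go with the first. The caution rests on limited liver data, so check before abandoning anything.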